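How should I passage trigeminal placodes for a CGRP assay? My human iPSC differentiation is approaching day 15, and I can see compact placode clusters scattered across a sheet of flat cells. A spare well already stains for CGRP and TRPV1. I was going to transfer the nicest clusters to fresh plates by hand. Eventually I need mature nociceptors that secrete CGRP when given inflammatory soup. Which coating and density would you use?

Transfer the flat sheet too. It appears to supply a signal that keeps the neurons peptidergic. Hand-picked clusters lose their CGRP and mature into non-peptidergic nociceptors, and your early staining cannot predict the outcome because both fates start that way. Skipping the passage preserves the fate, but the dish overgrows.

Around day 15, lift everything with Accutase and gently make a single-cell suspension. Plate 200,000 cells/cm² on Matrigel, counting every cell type. Use medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Don't sort or add antimitotics unless you have tested their effect.

At day 55 or later, co-stain for CGRP and a neuronal marker. Most neurons should be positive, although the wells will remain mixed. Then apply soup for 24 hours and divide the CGRP ELISA value by that of vehicle wells containing equal forskolin. Expect roughly three- to fivefold release. The evidence is limited and the signal is unidentified, so confirm this in your line before scaling up.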